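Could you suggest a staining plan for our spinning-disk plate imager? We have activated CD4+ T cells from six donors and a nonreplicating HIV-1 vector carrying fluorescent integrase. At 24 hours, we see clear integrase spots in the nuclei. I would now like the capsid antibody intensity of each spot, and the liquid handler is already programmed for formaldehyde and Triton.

Use both PF74 and methanol, because CPSF6 hides nuclear capsid from antibodies. Either suffices in HeLa-derived cells, but yours need both. Give live cells 15 µM PF74 for 2 hours at 37°C, attach with drug present, fix in formaldehyde, wash, and extract with ice-cold methanol for 10 minutes. Pilot neither, each and both, confirm the marker survives, and find the shortest effective pulse. Compare nuclear spot counts with DMSO wells, since labs disagree about spot loss. PF74 can open and relocate capsids, so measure location, integrity and DNA exposure without it.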